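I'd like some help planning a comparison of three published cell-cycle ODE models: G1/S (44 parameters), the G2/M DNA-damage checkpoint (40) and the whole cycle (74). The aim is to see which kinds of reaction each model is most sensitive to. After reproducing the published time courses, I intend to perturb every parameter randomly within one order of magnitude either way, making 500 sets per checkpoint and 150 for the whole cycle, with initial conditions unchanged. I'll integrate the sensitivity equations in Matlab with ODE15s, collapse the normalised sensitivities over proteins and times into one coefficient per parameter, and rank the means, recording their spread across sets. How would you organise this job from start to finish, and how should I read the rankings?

The sensitivity equations share the model's Jacobian, so they are stiff when the model is, and ODE15s is designed for such systems. Solver error could reorder parameters only if it approached the gaps between their coefficients. At a relative tolerance of 1e-6, with absolute tolerances well below your smallest meaningful values, expect errors of very roughly 0.1% or less, whereas tenfold parameter changes can shift sensitivities severalfold. The ranking will therefore reflect the models.

I would organise the job in this order.

1. Reproduce the published time courses, and assign each parameter to a class, such as synthesis, degradation, binding or phosphorylation.
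2. Draw parameters log-uniformly from 0.1 to 10 times their published values, saving the seeds.
3. Integrate states and sensitivities together, using a fixed output grid for each model.
4. Multiply each sensitivity by parameter over concentration, with a floor for near-zero concentrations, and take the root mean square over proteins and times.
5. Rank the means, recording standard deviations and how often each parameter reaches the top ten.

A high mean with a narrow spread marks a reaction that is fragile throughout the sampled range, while a wide spread means its importance depends on the other constants. Consistently low values indicate robustness. Treat neighbours within a couple of standard errors as tied. Because the models differ in size, compare them by which reaction classes are over-represented in the top fifth of each ranking.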